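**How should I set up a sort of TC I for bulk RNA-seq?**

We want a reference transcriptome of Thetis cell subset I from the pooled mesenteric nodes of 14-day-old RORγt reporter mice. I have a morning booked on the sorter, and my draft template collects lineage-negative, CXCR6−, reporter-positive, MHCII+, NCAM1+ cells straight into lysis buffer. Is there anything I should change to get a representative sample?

**Best answer**

That template would give you the transcriptome of only about half the subset, biased towards its highest RORγt expressers. TC I make less RORγt than any other Thetis cells, and many show no reporter signal at all.

Take the reporter out of the sort logic:

1. Select live, single CD45+ cells.
2. Dump anything positive for TCRβ, TCRγδ, CD19, B220, NK1.1, CD88 or Ly6C, along with Siglec-F-high cells.
3. Select CXCR6− cells, then MHCII-high cells.
4. Collect everything NCAM1+, using a fluorescence-minus-one control for the cutoff. This step leaves conventional dendritic cells behind.

Before collecting, view the reporter inside that last gate against a reporter-free mouse. Half or slightly more should be positive. If almost all are, a parent gate probably still depends on RORγt.

If numbers allow, send the positive and negative fractions to separate tubes on the first run. Sequencing them lets you confirm that both are TC I. Repeat that check if you change reporter, age or tissue, because the evidence covers only one of each.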